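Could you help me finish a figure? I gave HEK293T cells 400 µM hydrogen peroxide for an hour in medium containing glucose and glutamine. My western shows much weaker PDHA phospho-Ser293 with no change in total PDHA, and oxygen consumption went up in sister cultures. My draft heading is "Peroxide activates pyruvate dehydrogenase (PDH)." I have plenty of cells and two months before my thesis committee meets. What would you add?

Your treatment is an oxidant, and that changes how both results should be read. Peroxide reversibly oxidizes the E2 subunit, DLAT, at Cys488, Cys586 and Cys618, which can override dephosphorylation. Your PDH activity has most likely dropped, with glutamine fueling the extra respiration.

1. Put direct measurement first. Isolate mitochondria with phosphatase inhibitors, assay PDH and normalize to protein. Check all buffers, including kit components, for reductants that could erase the inhibition. Match cell density and timing, since cells can remove most of the peroxide within half an hour.

2. Examine DLAT in parallel. Lyse with N-ethylmaleimide to block free thiols, reduce with DTT, and label with PEG-maleimide, clearing excess reagent between steps. Blot beside a sample without DTT. Expect up to three DTT-dependent shifted bands, and divide each by the unshifted band in its lane. A band near 210 kDa on a nonreducing gel supports intermolecular disulfides.

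3. Establish the cause. A deficit that survives the kinase inhibitor dichloroacetate argues against phosphorylation. Trolox rescue supports oxidation, though Trolox can itself lower phosphorylation. Your strongest test is replacing DLAT with the triple cysteine-to-serine mutant, which should resist peroxide, whereas single mutants protect only partly. Its baseline activity is higher, so compare every line with its own untreated control.

4. Follow the carbon. Feed carbon-13 glucose for five to ten minutes and divide labeled citrate by labeled pyruvate. Repeat the respiration run with and without a glutaminase inhibitor. With glutaminase blocked, expect peroxide to lower oxygen consumption.

The mutant evidence comes from your cell line, but other groups' results are mixed, so let your own assay decide the heading. Until then, write: "Peroxide reduced inhibitory PDHA phosphorylation; PDH activity was not measured and may nevertheless have decreased through DLAT oxidation." Leave out even "consistent with activation."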